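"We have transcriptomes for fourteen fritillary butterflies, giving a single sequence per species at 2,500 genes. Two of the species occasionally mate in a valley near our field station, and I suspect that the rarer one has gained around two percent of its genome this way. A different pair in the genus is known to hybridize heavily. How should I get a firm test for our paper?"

Most people would test a trio in bpp and confirm it with other trios. Yet trios can agree while larger analyses contradict them, because weak signals from single sequences can hinge on both species choice and gene flow modelled elsewhere. Launch a fourteen-species analysis first. Alongside your trios, run about five species including the heavily hybridizing pair. Do both larger analyses with and without that exchange and any other major ones. Publish a positive claim only if every version gives a Bayes factor above 100. If they conflict, write "unresolved", because this little-studied problem has no proven tiebreaker.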